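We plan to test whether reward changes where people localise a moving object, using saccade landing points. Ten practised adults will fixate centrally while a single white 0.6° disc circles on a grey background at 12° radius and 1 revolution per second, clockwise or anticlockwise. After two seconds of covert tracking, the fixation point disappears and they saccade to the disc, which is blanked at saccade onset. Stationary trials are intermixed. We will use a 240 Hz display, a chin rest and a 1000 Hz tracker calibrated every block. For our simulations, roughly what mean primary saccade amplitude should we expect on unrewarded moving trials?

Our starting figure would be about 11°, since saccades to a 12° target usually fall 5 to 10% short. That figure comes from stationary targets, and carries over reasonably to slow, straight motion. Our disc travels at about 75° per second and changes direction by 36° every tenth of a second, so we need to ask whether the saccadic system still has a compact location to aim at.

The equipment shouldn't shift the mean much. At 240 Hz the disc steps about 0.3° per frame, half its diameter, and calibration errors should be well under a degree. Blanking removes the visual error that drives adaptation, but it comes too late to alter the primary saccade, and it leaves little feedback to correct any habitual undershoot.

Extrapolation along the tangent could lengthen the movement. Projecting 100 ms ahead would put the goal near 14° eccentricity. But two seconds of tracking shows participants two complete orbits at constant radius, so we doubt they will aim outside the ring. Simply leading or lagging along it changes direction without changing amplitude.

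The effect we can't dismiss is pooling. During a saccadic latency of 200 to 250 ms, the disc sweeps through 70 to 90° of arc, and lingering activity and anticipation could widen the represented stretch further. The average of positions on an arc lies inside the circle, whichever way the disc turns. Pooling over a quarter turn shortens the vector by 10%, and over 140° by about 23%. With ordinary undershoot added, that gives roughly 8.5 to 10°. A moving focus of collicular activity may also produce a weaker burst, pushing the same way.

We'll therefore simulate a mean of about 9°, against about 11° on stationary trials. We are fairly confident of the extra shortfall, but much less sure of its size because the pooling window is a guess, so we'll also run the simulations at 7.5° and 10.5°.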